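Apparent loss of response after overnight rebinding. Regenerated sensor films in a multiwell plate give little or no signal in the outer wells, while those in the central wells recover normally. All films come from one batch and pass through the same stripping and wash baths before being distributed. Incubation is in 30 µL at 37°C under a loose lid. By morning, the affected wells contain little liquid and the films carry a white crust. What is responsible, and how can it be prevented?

The outer wells are evaporating. The crust is almost certainly buffer salt, and drying and concentrated salt have inactivated the films. Normal recovery in the centre clears the batch and the baths.

1. Seal the plate with adhesive foil, pressing firmly around the edges, and incubate it in a prewarmed, closed box with wet towels.
2. Fill the perimeter wells with water and use only the inner ones.
3. Increase the volume to about 100 µL in a 96-well plate, keeping films submerged.
4. If losses persist, rebind at room temperature, allowing longer if needed.

Weigh a sealed, buffer-only plate before and after a night's incubation, aiming for under 5% liquid loss. Crusted films may recover after soaking in buffer and rebinding, but replace them for quantitative work, as drying damage is often permanent.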